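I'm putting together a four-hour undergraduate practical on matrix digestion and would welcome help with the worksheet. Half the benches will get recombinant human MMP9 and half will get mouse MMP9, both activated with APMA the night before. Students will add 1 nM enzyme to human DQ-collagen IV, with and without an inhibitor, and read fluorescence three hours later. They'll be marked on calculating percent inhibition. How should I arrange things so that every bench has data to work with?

Give the mouse benches DQ-gelatin as their substrate. Going by hands-on experience, you should expect no usable signal from 1 nM mouse MMP9 on human DQ-collagen IV, even with enzyme that digests gelatin. Half your class would be dividing noise by noise and might conclude that they had killed their enzyme.

The simplest worksheet puts everyone on gelatin:

1. Supply mouse MMP9 for a final concentration of 1 nM and human MMP9 for 0.25 nM.
2. Have students prepare replicate wells of buffer alone, enzyme alone, and enzyme plus inhibitor.
3. Add DQ-gelatin to 25 µg/ml, and read after 30 minutes at 485/520 nm.
4. Ask them to confirm that enzyme alone clearly exceeds the blank, then calculate 100 × [1 − (inhibited − blank) / (uninhibited − blank)].

Tell them that the two doses are working conditions and do not express an activity ratio between species.

To keep collagen in the lesson, start a demonstration plate at the beginning with 1 nM human MMP9 and 25 µg/ml DQ-collagen IV at 37°C. Read it together at 495/515 nm after three hours, and mark the students on their gelatin calculations.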